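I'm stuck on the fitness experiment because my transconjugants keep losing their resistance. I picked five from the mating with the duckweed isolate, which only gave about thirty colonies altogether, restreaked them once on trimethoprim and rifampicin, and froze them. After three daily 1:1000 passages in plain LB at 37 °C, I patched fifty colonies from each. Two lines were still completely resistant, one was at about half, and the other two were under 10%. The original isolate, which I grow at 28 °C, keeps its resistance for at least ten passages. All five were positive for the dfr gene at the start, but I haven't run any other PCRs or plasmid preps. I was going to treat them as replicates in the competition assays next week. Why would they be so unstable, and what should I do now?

My best bet is a plasmid that is poorly maintained in the new host or at 37 °C. The stable lines may have dfr in the chromosome or on another plasmid, carry a stabilising mutation, or be rifampicin-resistant donor mutants. Don't treat the five as replicates, and postpone the competitions until you've done the following.

1. Check identity first. Streak the freezer stocks on selection and test three colonies each by PCR for dfr and a recipient-specific marker, alongside both parents. One restreak can leave donors behind, so purify twice and refreeze.
2. Repeat the passages in triplicate at 28 and 37 °C, including the donor and patching on day zero too. Loss only at 37 °C implicates temperature, while loss at both implicates the host. Confirm that sensitive colonies have lost dfr.
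3. Send the donor and verified lines for long-read genome sequencing to locate dfr. Meanwhile, compare plasmid profiles, remembering that spin kits can miss large plasmids.

If 28 °C restores stability, compete there, using lines with the same element against a marked recipient. Otherwise, grow the transconjugant starters with trimethoprim, wash, and compete for one day without it. Distinguish competitors by a chromosomal marker and score resistance separately, or plasmid loss will look like a fitness cost.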